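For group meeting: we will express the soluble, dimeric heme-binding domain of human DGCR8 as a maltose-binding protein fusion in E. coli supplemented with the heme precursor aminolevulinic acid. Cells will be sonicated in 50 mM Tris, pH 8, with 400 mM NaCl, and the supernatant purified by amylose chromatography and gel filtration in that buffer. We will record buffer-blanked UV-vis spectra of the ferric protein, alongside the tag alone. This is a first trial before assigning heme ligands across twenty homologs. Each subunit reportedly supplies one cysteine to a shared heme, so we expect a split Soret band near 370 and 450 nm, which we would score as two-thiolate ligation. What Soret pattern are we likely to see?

Let's see, for that split band to appear and mean what you want, the protein has to pick up heme, form its dimer and hold ferric iron between two of its own cysteines. Aminolevulinic acid supports the heme supply. Loading could still be incomplete, but empty protein has no Soret band, so that would weaken the spectrum without moving the peaks.

Could the tag get in the way? Maltose-binding protein is bulky, but it is monomeric and has no cysteines to offer the iron. Gel filtration will help show whether the fusion is dimeric, and the tag-only spectrum covers any color associated with the tag.

What I'd look at hardest is whether the ligands in the cuvette are still the ones the protein supplied. Imidazole could displace a cysteine, while an added thiol such as DTT could bind opposite a single cysteine and mimic the very signature you're scoring. But you have Tris, salt and presumably maltose for elution. None supplies sulfur, and none should compete well with two cysteines held against the iron. Small thiols from the cells should wash away over two columns.

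Then does leaving out reductant hurt? Free cysteines can oxidize at pH 8, but that should mainly affect empty sites, again costing signal. That pH favors thiolate binding, and with air present and nothing to reduce the iron, I'd expect it to stay ferric.

So I don't find anything here that should swap the ligands or counterfeit them. You're likely to see the split Soret near 370 and 450 nm, with neither peak in the tag alone, and two-thiolate ligation would be a reasonable score. I'd run the trial as planned.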